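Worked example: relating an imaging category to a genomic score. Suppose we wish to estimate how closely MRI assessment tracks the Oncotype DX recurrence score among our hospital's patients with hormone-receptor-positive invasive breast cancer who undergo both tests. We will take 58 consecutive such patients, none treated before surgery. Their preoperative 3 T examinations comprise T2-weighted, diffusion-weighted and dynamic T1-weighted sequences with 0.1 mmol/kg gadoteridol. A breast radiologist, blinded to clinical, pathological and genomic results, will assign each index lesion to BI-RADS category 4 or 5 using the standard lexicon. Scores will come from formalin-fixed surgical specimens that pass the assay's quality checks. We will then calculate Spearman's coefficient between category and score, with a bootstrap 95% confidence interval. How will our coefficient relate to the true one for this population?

The useful comparison is between how your 58 pairs of measurements arise and how they would arise across your target population. Consecutive patients who undergo both tests match that population well. Selection for Oncotype testing narrows the range of tumours, but it does so in both sample and target, so it only matters if you generalise further.

One thing that does differ is that a single radiologist stands in for MRI assessment generally. The boundary between categories 4 and 5 is a judgement, and a reader's habits won't average out over patients or appear in your bootstrap interval. Blinding prevents knowledge of the score from creating an association, but a stricter or less consistent reader could still shift its strength. For illustration, if the typical correlation were 0.3, a reader who captured a quarter less of the relevant signal would obtain about 0.23. To change your conclusion, the shift would need to rival your sampling uncertainty, which is roughly 0.25 either way. That is unlikely for a breast radiologist using the standard lexicon, although a second reader would let you measure it.

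Having only two categories also creates many ties, capping Spearman's coefficient at about 0.87 with an even split and lower with an uneven one. The population coefficient has the same ceiling, so this is no bias against your stated target. It becomes troublesome if only a handful of lesions fall in category 4, when the estimate and bootstrap become unstable. Use midranks, resample whole patients and report both category counts.

Your coefficient should be an approximately unbiased but imprecise estimate of the true one, with no reason to expect substantial inflation or attenuation. Expect a 95% interval of roughly plus or minus 0.25 for a weak to moderate association, and describe the result as applying to this reader's assessments in patients receiving both tests.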